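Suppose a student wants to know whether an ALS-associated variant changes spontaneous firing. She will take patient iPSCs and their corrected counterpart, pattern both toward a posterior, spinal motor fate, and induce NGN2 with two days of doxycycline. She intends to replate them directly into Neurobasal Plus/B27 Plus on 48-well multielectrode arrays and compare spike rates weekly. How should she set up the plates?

Some of you will hesitate over that medium. When young NGN2 neurons go straight into Plus, posterior genes such as HOXA1 climb and the cortical transcript TBR1 drops, even in cells patterned toward forebrain. Someone who wants cortical neurons therefore keeps them in standard Neurobasal with retinoid-free B27 for the first seven days after replating.

Now look at what our student is making. Her cells are spinal motor neurons, and she is posteriorizing them on purpose. Such neurons express their intended markers when given Plus immediately. She has no forebrain identity to protect, so her choice of medium is sound.

Here is one way for her to proceed. First, she completes the spinal motor patterning and gives 2 µg/mL doxycycline for two days. She coats the arrays with PEI and assigns wells so that both genotypes appear on every plate.

Next, she dissociates the cells and spots 30,000 over the electrodes of each well. The medium is Neurobasal Plus/B27 Plus containing 2 µg/mL doxycycline, 10 µM Y-27632 and 500 nM RO4929097. Two days later she exchanges 70% of it, with those same additives.

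On the fifth day after replating, she applies 1 µg/mL mitomycin C for one hour to suppress any cells that are still dividing. She then removes all the medium and supplies fresh medium with 100 nM RO4929097. For a forebrain culture that feed would have to be retinoid-free, but hers can remain Plus.

Finally, she stains sister wells for motor neuron markers such as ISL1 and HB9, as she would for any new batch, and records both genotypes each week at the same interval after feeding. She should go ahead as planned, with Plus from the day of replating.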